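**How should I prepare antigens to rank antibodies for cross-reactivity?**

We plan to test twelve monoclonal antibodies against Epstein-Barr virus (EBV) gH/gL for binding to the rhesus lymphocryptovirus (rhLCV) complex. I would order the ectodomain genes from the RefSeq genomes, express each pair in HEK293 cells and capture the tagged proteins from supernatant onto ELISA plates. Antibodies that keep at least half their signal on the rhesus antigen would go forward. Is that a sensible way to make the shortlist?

**Best answer**

Change the source of your rhLCV gH first. Take it from PX501811, an infectious clone of LCL 8664, the same strain as RefSeq NC_006146.1. RefSeq has three extra base pairs near codon 614, where five different residues replace four, including a cysteine. That version is reported to express far worse from mammalian constructs. If your wells capture little antigen, a good cross-reactive antibody could miss your cutoff.

1. Translate your proposed gH insert and align it with PX501811 gH.
2. Read the alignment residue by residue around 614, allowing for numbering shifts from your signal peptide or tag. The frame is intact and overall identity is high, so a summary score hides the difference. The vendor's verification won't expose it either, since that only compares the insert with your design.
3. Order the PX501811 version. If you already own a matching insert, keep it, as this discrepancy cannot be lowering its yield.
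4. If you own a plasmid with the RefSeq segment, first try changing only that segment to match PX501811. Express it beside the original with the same vector, tag and gL supply. The segment is the likely cause of the poor expression, but that is unproven.
5. Purify and quantify both the rhLCV and EBV complexes. How either rhLCV version expresses relative to EBV gH is unsettled, so equal supernatant volumes cannot stand in for equal amounts of antigen.
6. Load equal amounts of the complexes, confirm comparable capture and titrate each antibody against both.

Build the shortlist from those binding curves, starting with PX501811 gH as your rhesus antigen.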